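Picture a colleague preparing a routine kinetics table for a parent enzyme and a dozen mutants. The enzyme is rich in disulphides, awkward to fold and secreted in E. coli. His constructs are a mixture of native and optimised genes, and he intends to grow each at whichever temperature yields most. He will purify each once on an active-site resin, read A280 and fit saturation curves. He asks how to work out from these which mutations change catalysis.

The main revision is to make the proteins in the same way before comparing them. His plan relies on the resin to equalise their quality, yet binding does not guarantee full activity after elution. In bovine enterokinase light chain, an enzyme of this kind, identical proteins made with different codons or temperatures can differ severalfold in apparent kcat after such purification. The reason is unsettled, as is how well the shift repeats, so he must find out how his own enzyme behaves.

First, before resynthesising a dozen genes, he should purify the parent at least twice under each gene and temperature combination in question. On one plate, he should measure specific activity at low substrate and fit kcat and Km.

Second, he should let that comparison direct the effort. A gap between conditions larger than the gap between replicates calls for matching the panel. Widely scattered replicates call for better preparation and quantification. If kcat and Km merely rise and fall together, he should tabulate kcat/Km.

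Third, in every case, he should put the important mutants into the parent's coding background and use the same host, temperature, induction and purification. Each needs at least two independent preparations. Any new constructs should use that background by default.

Fourth, if a suitable titrant exists, he should divide Vmax by the measured concentration of active sites. That discounts inactive protein, although Km shifts and badly constrained fits remain.

Fifth, he should divide each mutant's kcat and kcat/Km by those of the matched parent, and judge the ratios against the variation among preparations.

Finally, he should repeat the key pairs under another shared expression condition, because matching does not ensure that a ranking will hold. He should name as catalytic changes only the differences that survive these checks, and mark the rest as provisional.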